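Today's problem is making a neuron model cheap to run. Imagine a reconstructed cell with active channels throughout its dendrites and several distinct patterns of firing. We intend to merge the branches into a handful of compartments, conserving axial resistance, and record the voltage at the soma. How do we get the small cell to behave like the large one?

A tree collapsed this way gets shorter, and firing patterns depend on dendritic length. Take a Purkinje model that cycles through tonic spiking, bursts and silence down to three dendritic compartments, and the tonic phase goes. Even with extra dendritic load, you should expect to need about forty. In neocortical pyramidal models, bursting can be the casualty, and dendrites that are too long can abolish it too.

So put one long, thin compartment between the soma and the collapsed chain, and give it dendritic channels. At 250 Ω·cm, start with a length of 400 µm and a diameter of 3 µm. Divide the original dendritic area by the new area, counting this coupler, and multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by that ratio. Then refit extracellular potassium accumulation to the original tonic duration.

That qualitatively restores the rat Purkinje cycle. In other cells, sweep length and accumulation separately, since accumulation alone might suffice. Choose the length at your own resistivity, against every original mode, and when bursts go missing, look shorter as well as longer.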